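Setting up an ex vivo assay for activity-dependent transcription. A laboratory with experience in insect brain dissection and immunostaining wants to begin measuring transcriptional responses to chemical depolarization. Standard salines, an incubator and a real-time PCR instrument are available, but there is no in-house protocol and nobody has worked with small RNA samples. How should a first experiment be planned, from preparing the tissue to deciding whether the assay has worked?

The first experiment should test whether high potassium reproducibly induces a known activity-regulated gene. Hr38 is a good choice in insects, with stripe (Egr) as a second. These starting conditions suit Drosophila.

1. Practice the extraction. Homogenize ten brains in lysis buffer, purify on a micro column with DNase, and elute in about 14 µl. Quantify by fluorometry, expecting tens of nanograms to a couple of hundred. Keep tools free of RNase and fixative.
2. Validate primers for both targets and two references, such as RpL32 and Act5C. Look for single melt peaks and 90 to 110% efficiency, using head cDNA to save dissections.
3. Prepare normal saline and a version with 90 mM KCl, reducing NaCl equally to preserve osmolarity.
4. Dissect age- and sex-matched animals in cold saline within 30 minutes, alternating brains between tubes until each has ten. Lyse one pool immediately as a baseline. Rest the others for 30 to 60 minutes at 25 °C.
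5. Apply high potassium or fresh normal saline continuously, and lyse pairs at 60, 90 and 120 minutes from onset, as the peak time is uncertain. If brains are limited, use 90 minutes, because induction by potassium is slow and still weak at an hour. Change solutions under the microscope to avoid aspirating brains.
6. Reverse transcribe equal amounts of RNA and run technical triplicates, with no-RT and no-template controls.
7. Repeat on four days at the same hour, treating each pool as one replicate and comparing ΔCt values paired by day.

A reasonable criterion for success is at least twofold Hr38 induction by 90 to 120 minutes on every day, with references steady within about half a cycle. If saline controls are well above the fresh baseline, handling is inducing the gene, so dissect more gently and rest longer. If nothing rises, try a longer exposure or a cholinergic agonist such as carbachol. Late, scattered Cts call for more tissue. Once the assay works, keep the best time point and add the genes of interest.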